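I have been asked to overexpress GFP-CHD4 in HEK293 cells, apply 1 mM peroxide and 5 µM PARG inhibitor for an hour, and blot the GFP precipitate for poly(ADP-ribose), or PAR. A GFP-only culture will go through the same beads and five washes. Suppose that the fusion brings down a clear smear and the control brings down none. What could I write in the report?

Sticky beads would be the usual objection, but the clean control would answer that. I am relying, though, on cells full of my bait to produce its ligand. That fails when the bait suppresses production. Excess CHD6, a relative, leaves so little peroxide-induced PAR, even with PARG blocked, that one turns to biotin-PAR beads and blots for the tag.

For that to trouble me, my protein would have to suppress induction too. Mine is CHD4, which is known to preserve it under this treatment, so co-immunoprecipitation is suitable.

I will run it as written, loading inputs and eluates and probing for PAR and GFP. Given that result, I can report that CHD4 associates with PAR in extracts of peroxide-treated cells, without claiming direct contact.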